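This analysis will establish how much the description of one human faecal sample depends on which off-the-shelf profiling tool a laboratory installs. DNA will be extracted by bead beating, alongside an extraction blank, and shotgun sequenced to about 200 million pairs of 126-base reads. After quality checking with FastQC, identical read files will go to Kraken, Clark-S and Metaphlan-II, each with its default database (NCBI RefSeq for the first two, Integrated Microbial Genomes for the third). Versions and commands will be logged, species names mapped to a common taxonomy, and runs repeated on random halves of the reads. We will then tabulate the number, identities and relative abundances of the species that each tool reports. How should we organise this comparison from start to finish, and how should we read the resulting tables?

Let's imagine that the blank is clean, the random halves agree, and we still draw the wrong conclusion. What could those checks have missed?

One candidate is the databases. A species absent from one reference will be missed, or assigned to a relative, in both halves alike. That could explain much of the disagreement, but it would mislead us only if we blamed the algorithms. We are asking what a laboratory gets when it installs a tool, and the default database is part of that package.

Another is the meaning of abundance. Kraken and Clark-S count reads, which favours large genomes, whereas Metaphlan-II uses marker coverage to approximate cell proportions. Genome size could produce differences of roughly twofold, and inconsistent denominators could add more. That matters for individual percentages, so we label the units, but it won't explain species lists that differ tenfold.

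So we can proceed as planned. We extract and sequence the sample and blank, check quality, and apply any trimming or human-read removal once, before distributing identical files. We log versions and database dates, run the full and half datasets, harmonise names, and flag species prominent in the blank. For each tool, we report the unassigned fraction where available and rescale species abundances to a common total. Then we tabulate richness, overlap and abundance agreement, both unfiltered and at shared cut-offs such as 0.01% and 0.1%. We should expect Kraken and Clark-S to list roughly a thousand species or more, against one or two hundred for Metaphlan-II, with better agreement on dominant organisms. Differences between tools that exceed those between halves measure how much this sample's description depends on the installed package. They don't tell us which tool is most accurate, because the true composition is unknown.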